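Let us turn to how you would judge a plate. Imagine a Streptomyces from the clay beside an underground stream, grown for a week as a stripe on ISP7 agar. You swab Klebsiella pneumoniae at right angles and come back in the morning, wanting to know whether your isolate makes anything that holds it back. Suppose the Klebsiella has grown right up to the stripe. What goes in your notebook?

Write nothing until you have looked at the rest of the streak. With some cave Streptomyces on this agar, Klebsiella grows beside the producer and then thins out or disappears farther along. Measure only the gap, and you call an active organism inactive. So you always prepare a second ISP7 plate with an inactive isolate, and you compare the two streaks over their whole length. Note where any weak or bare stretch begins and ends. When that stretch lies far from the stripe and your control grows evenly, write "active", even with a gap of zero.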